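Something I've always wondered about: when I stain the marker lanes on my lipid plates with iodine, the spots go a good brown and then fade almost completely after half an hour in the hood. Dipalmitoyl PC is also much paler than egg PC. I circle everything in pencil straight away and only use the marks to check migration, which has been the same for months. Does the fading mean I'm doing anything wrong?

No, the fading is normal. Iodine mostly associates reversibly with lipids and evaporates once the plate leaves the tank, especially in the draught of a hood. Dipalmitoyl PC is paler because iodine stains unsaturated lipids much more strongly, and its chains are saturated, whereas egg PC has plenty of double bonds.

Circling the spots straight away is just the right practice, so carry on. If you'd like a record, photograph the plate immediately. A clean glass plate laid on top slows the fading, and another spell in the iodine brings the spots back.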